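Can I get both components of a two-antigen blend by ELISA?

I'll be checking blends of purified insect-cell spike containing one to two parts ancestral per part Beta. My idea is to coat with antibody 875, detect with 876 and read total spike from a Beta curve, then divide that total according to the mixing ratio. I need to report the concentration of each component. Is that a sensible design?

Expect that design to report only about half your total. The 875/876 sandwich reads ancestral spike roughly fourfold low relative to Beta, and splitting the total by the recipe measures neither component. You need a standard and a selective readout for each.

Start with intact, purified ancestral and Beta proteins, prepared like those in the blend and quantified independently, for instance by A280.

For Beta, capture with 875, mask the captured ancestral protein with antibody 879, then add 876 and read against the Beta standard. At your ratios, masking removes an overestimate of roughly 20–40% and gives essentially complete Beta recovery.

For ancestral spike, one option is to use separate wells with detector 886 and the ancestral standard.

Include controls showing that the unwanted variant alone reads blank and that known blends recover correctly over your working range. Some detectors escape blocking, so test any substitute through the full capture, antigen, blocker and detector sequence.

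Report each component from its own curve, and add the two for total spike.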